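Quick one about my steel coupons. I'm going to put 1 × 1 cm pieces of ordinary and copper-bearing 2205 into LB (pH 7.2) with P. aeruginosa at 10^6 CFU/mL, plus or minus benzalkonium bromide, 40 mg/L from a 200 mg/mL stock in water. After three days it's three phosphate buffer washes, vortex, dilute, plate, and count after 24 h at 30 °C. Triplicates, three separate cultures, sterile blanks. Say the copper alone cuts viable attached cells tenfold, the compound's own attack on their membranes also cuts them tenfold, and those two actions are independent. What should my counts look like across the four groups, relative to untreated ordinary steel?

The count reflects cells that attach, survive three days, remain through washing, detach on vortexing and form colonies. Independent actions multiply the surviving fractions, provided the other steps treat the groups alike.

During exposure, the additive could conceivably kill by shifting pH. However, 40 mg/L is roughly 0.1 mM, delivered by a 5,000-fold dilution of an aqueous stock. The quaternary ammonium ion has no acidic proton, and bromide is effectively nonbasic, so any direct shift is negligible beside the roughly two pH units needed to inhibit growth strongly.

The compound might also alter copper release. Its bromide is around a thousandth of the chloride already in LB, making extra pitting implausible. The surfactant can adsorb to steel, but this surface is already passive and coated with medium components, so there is little reason to expect a large further change.

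During recovery, washing removes loose cells and dissolved disinfectant. Carryover would have to remain inhibitory after three washes, resuspension and dilution, which is unlikely for P. aeruginosa at this starting dose. Vortexing leaves some cells attached or clumped, but similar proportional losses cancel in the ratios.

Relative to untreated ordinary steel, the counts should therefore be about 1 for ordinary steel alone, 0.1 for copper-bearing steel alone, 0.1 for ordinary steel with benzalkonium bromide, and 0.01 for copper-bearing steel with it. Sterile blanks should give no colonies. The combined two-log, or 99%, reduction is what independence predicts and would not indicate synergy.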